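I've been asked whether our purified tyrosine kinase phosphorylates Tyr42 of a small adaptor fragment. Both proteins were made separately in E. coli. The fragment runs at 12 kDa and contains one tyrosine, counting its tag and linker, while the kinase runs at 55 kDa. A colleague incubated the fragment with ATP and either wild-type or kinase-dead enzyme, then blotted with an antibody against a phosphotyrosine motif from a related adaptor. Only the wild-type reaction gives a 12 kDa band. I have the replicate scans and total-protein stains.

Most people would compare the active and dead reactions, check the loading and assign the band to Tyr42. I should think about whether anything else could give this pattern.

That reading fails when the protein in the band has several tyrosines that can be phosphorylated. A dead kinase leaves all of them unmodified, so an antibody binding the wrong one looks just as convincing as an antibody binding the right one. Motif similarity and previous use are no protection. In that case I would need a tyrosine-to-phenylalanine mutant or direct mapping.

This fragment, though, has just one tyrosine in the entire construct. There is no second phosphotyrosine for the antibody to find. The kinase may carry several, but it runs far above the band I am measuring. The blank control also shows that the antibody does not detect unmodified fragment. The ordinary comparison answers the question, so I'll proceed.

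First, I'll align the band with the fragment on the total-protein stain and confirm that the reactions received comparable amounts of fragment and enzyme.

Second, I'll choose unsaturated exposures and measure the same area at 12 kDa in every lane, using the kinase-dead reaction as background.

Third, I'll divide each corrected signal by the total fragment signal in its lane, provided the stain is clearly above background.

Fourth, I'll check that the replicates agree and plot them individually. These values are relative signals, so I won't describe them as the fraction of fragment modified.

Finally, I'll name the antibody in the legend and write: "Wild-type, but not kinase-dead, enzyme phosphorylated the fragment in vitro on Tyr42, its only tyrosine." I don't need another mutant or a mass spectrometry run to support that sentence.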